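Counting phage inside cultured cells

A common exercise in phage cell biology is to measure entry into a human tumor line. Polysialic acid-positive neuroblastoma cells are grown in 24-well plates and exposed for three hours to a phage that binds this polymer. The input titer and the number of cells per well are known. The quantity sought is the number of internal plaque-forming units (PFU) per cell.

Accuracy depends chiefly on clearing the cell surface. If a hundred particles lie outside for each one inside, even 99% removal leaves the answer twice too high. Harsh treatments are a poor remedy because capsids are often tougher than cells. Glycine at pH 2.2 can deform cells without removing all the phage, and proteases give only partial inactivation. Excess soluble receptor, by contrast, fills the phage's binding sites so that it can be rinsed away.

1. Set up paired wells in every assay, and wash them twice with medium.
2. Add medium containing 1 mg/mL polysialic acid (colominic acid sodium salt) for five minutes at 37 °C in 5% CO₂. Perform three rounds, each with fresh solution.
3. Rinse five times with PBS. Fix any microscopy wells in 4% paraformaldehyde.
4. Trypsinize the remainder briefly, pellet in tubes at 400 × g for four minutes, and wash twice with PBS.
5. Resuspend one pellet per pair in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Hold for one hour at room temperature, vortexing for ten seconds before and after. Handle its partner identically in PBS.
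6. Titer both, calculate internalized PFU = lysed PFU − unlysed PFU, and divide by cell number.

The difference is reliable only when the unlysed count is a small fraction of the lysed count. Otherwise, increase the competitor or the number of rounds.

Support for this procedure is limited to one phage and one line, and the case against acid is qualitative. Verify that fluorescent phage disappears from the surface but persists in vesicles, that cells loaded at 4 °C strip to background, and that the phage tolerates an hour in lysis buffer.

Entry may continue during the fifteen warm minutes, which complicates very short exposures. Long exposures underestimate cumulative entry because phage inactivated inside cells forms no plaques.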